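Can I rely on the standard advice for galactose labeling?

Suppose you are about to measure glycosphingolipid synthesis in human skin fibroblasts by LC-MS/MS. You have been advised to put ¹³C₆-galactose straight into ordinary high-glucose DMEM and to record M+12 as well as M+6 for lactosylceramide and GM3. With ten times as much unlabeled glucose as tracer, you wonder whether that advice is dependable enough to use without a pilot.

Yes, use it for routine work. Fibroblasts incorporate the tracer in 25 mM glucose, and most of their labeled lactosylceramide and GM3 actually carries it twice. Counting both forms picks up more than three times as many labeled molecules as counting M+6 alone.

1. Give the cells fresh DMEM with 25 mM glucose and 2.5 mM ¹³C₆-galactose the day after plating. This medium is known to work. Lowering the glucose may sacrifice labeling, though how much, and whether in amount or in fraction, has not been pinned down.
2. Collect samples at several points from 7 to 38 hours, and extract 30–50 µg of protein's worth from each. Include several healthy lines on the same schedule, since they do not all synthesize at one rate.
3. Place the labeled precursors 6.02 and 12.04 above each singly charged unlabeled ion. The second setting matters most, because that is where the bulk of the labeled lipid lies.
4. Combine the M+6 and M+12 signals for each lipid, as both come from the tracer, and report that sum as its labeled pool.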